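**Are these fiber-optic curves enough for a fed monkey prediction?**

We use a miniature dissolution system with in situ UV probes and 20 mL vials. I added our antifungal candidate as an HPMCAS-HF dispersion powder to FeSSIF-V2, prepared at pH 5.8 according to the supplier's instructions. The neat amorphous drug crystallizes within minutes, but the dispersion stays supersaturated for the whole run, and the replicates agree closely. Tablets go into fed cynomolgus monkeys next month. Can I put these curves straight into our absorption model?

What stands out is the HF grade paired with a single pH of 5.8. That grade can release well there and barely dissolve at 5.5 or 5.0. Since the reported intestinal range in fed cynomolgus monkeys is about 5–6, your model could be getting only the favorable case. Drug held in damp, undissolved polymer may crystallize before it reaches a higher pH.

Your priority is therefore to fill separate vials with FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0, changing nothing else. Use triplicates, a crystalline formulation as control, and FaSSIF for the fasted state. Measure the crystalline solubility in each fluid and add at least about double that concentration. Divide your dissolved readings, corrected for particle scattering, by that solubility to get the supersaturation ratio, S. Do not discard flat curves in the acidic vials as probe faults.

Powder cannot show how a tablet gels or disintegrates, so repeat the series with finished tablets in paddle vessels for about five hours. Stay at 75 rpm, because 150 rpm can hide both problems. Give a separate set a gastric soak before the intestinal fluid. Even an hour can produce crystals, and a fed stomach may take five hours to empty. Then use polarized light microscopy or powder diffraction on the leftovers to tell slow release from crystallization.

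If S gets no higher than about 1 at pH 5.0–5.5 and the control is indifferent to pH, flag possibly lower AUC and Cmax, with a late, erratic Tmax. Be more concerned if you find crystals. Supersaturation across the series is reassuring.

This interpretation has a narrow evidence base and will not supply a reliable number for your model. Test it with both formulations in a fed/fasted crossover lasting 48 hours, with draws between 8 and 24 hours. A lag well beyond the control's points to the dispersion.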